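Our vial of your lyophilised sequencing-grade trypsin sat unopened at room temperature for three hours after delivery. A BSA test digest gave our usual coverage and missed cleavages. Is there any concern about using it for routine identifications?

No, go ahead and use it. Lyophilised trypsin in a sealed vial tolerates a few hours at room temperature, and your normal BSA coverage and missed cleavages confirm that it is working properly.

Store any remaining powder as the label directs. Keep reconstituted enzyme in the recommended acidic solution, typically 50 mM acetic acid or 1 mM HCl, to limit autolysis, and freeze it in single-use aliquots. Your usual enzyme ratio and digestion time need no adjustment.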